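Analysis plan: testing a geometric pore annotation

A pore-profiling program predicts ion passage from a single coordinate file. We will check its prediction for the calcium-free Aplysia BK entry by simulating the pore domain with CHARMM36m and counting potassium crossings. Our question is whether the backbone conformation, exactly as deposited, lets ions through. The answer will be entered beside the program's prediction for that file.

The backbone will remain restrained during measurement. That would be the wrong choice for deciding which functional state the structure represents, since this pore conducts freely when held but narrows, partly dries and passes far less current when released. Our question concerns the deposited conformation itself. Releasing it would substitute a shape that the program never assessed.

We will equilibrate for 50 ns with the backbone restrained to the file's coordinates. Keeping those restraints, we will collect ten replicas of at least 0.5 µs at 300 mV and 1 M potassium. Weakly repulsive dummy atoms, acting on lipid tail carbons alone, will prevent lipids from plugging the cavity at all stages.

For each replica, we will verify that the backbone stays near its reference, count cavity waters, and divide the net charge transferred by the elapsed time. We will enter the mean current and its standard error beside the prediction, described as conduction through the deposited backbone geometry.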